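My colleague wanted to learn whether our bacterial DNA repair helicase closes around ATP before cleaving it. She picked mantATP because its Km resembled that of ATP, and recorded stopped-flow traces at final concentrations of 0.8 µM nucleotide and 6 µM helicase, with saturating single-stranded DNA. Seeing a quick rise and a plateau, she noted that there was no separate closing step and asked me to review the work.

Most people would first average more shots, but averaging cannot recover a closing signal canceled by the dimming of departing mantADP. She should measure several labeled diphosphates' Kd values with helicase-DNA, since Km does not reveal them. Among rapidly binding, cleavable analogs, she needs one with product Kd well under 6 µM, making retention, [E]/([E] + Kd), high. If closing then appears and keeps pace with cleavage, she should look for it with matching labeled ATPγS, checked to remain uncleaved. Seeing it there would suggest that closing comes first.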